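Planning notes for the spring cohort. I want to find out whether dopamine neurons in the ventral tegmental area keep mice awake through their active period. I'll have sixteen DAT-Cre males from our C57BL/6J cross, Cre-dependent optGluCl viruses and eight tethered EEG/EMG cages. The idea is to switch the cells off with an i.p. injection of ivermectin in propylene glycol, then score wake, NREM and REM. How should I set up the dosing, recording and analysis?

My first instinct is to give every mouse the channel, use a generous 10 mg/kg and compare with vehicle. But at that dose ivermectin disturbs sleep without needing GluCl. Males of this line with no working channel stay awake more and lose both NREM and REM. I'm looking for less wakefulness, so the drug could hide my effect or even make the cells look sleep-promoting.

I'll start at 5 mg/kg. That is enough to change sleep when both subunits are present, and it causes no detectable change in controls over 48 hours. Halving it again won't help, since 2.5 mg/kg has no detectable sleep effect even with the complete channel.

1. I'll give half the mice both α and β, and half the β virus alone. The second group gets surgery, virus and drug but has no functional channel.
2. I'll screen 5 mg/kg in β-only mice, with EEG/EMG running from 24 hours before the injection.
3. For the main comparison, both groups get vehicle and then ivermectin, in equal volumes, always at lights-on. I'll order extra males for the screen so that these mice get ivermectin only once.
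4. I'll record everyone for four days after each injection. The drop in dark-phase wakefulness comes on days two to four, so two clean control days wouldn't cover it.
5. I'll look at the controls first. Less wakefulness there would mean the drug could explain some or all of my phenotype, and more could be hiding part of it. If they look flat, their confidence intervals must exclude an effect the size of mine.
6. I'll calculate silencing as (ivermectin − vehicle) in α+β mice minus (ivermectin − vehicle) in β-only mice, and test the group × treatment interaction.

I'm booking the cages for two runs at 5 mg/kg, with both groups represented in each.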